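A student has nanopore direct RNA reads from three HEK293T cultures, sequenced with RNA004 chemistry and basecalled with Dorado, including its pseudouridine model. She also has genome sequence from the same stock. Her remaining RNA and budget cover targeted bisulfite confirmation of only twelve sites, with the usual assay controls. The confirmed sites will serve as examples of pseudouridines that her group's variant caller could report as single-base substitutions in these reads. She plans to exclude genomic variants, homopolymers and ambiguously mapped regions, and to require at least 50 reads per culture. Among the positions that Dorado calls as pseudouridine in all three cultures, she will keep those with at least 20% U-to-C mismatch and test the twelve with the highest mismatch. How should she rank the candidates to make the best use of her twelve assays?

The twelve sites have a narrow job, which is to show that real pseudouridines can look like substitutions to a variant caller. That purpose determines whether choosing the most extreme mismatches is a bias or simply good selection.

Mismatch is often used as a rough guide to how much pseudouridine a site carries, and it is a poor one, because the basecaller's errors depend heavily on the surrounding sequence. A fully modified site may be read mostly as U, while a partly modified one produces many Cs, though results differ between labs on how often the miscall is weak at real pseudouridines. If the student wanted typical sites, or an estimate of Dorado's accuracy, her top twelve would mislead her. Here, however, the miscall is the very property she wants. Nor does it matter that RNA004 may make different errors from older chemistry, since she is measuring them in the reads the caller will actually see.

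We should next ask what else could produce a C. A true DNA variant is the obvious candidate, especially in a line as genetically untidy as HEK293T, but she has the genome of the same stock. Her filters address misplaced reads and homopolymers, and excluding runs of U also helps the bisulfite assay, whose deletion signal is hard to place within them. Editing of A to I can masquerade as U-to-C when strands are confused, but direct RNA sequencing preserves the strand.

Chance could inflate the leading values somewhat. With at least 150 reads across three cultures, though, the sampling error on a pooled mismatch fraction is about four percentage points at most. That might shuffle neighbors in the ranking, but it is unlikely to turn a weak site into a spectacular one.

A subtler concern is that Dorado's call and the mismatch come from the same electrical signal, so another uridine modification could conceivably produce both. Bisulfite tests the site by independent chemistry, which is exactly why the assays are worth spending. Ranking by Dorado's modification fraction instead would not remove this risk, and could favor sites that are read correctly as U and would never trouble the caller.

She should therefore keep her plan and test the twelve eligible sites with the highest U-to-C mismatch. Some may fail confirmation, but we can be fairly confident that this ranking serves her purpose well.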